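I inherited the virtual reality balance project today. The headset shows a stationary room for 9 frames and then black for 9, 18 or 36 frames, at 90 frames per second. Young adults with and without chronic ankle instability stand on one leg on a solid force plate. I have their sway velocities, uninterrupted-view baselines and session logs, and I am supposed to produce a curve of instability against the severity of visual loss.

I need to work out what belongs on the horizontal axis. The black fraction is black frames divided by total frames, giving 50%, 67% and 80%. The repetition rate is 90 divided by total frames, giving 5, 3.3 and 2 Hz. So this headset behaves like strobe goggles with a fixed clear window: as it withholds more of the room, it interrupts the view less often. I cannot call that a single severity scale.

I will plot three categories, each labeled with both quantities, and show percent change from each person's baseline separately by group. Then I will test the group-by-condition interaction two-sided before combining anything.

A flat response among controls would not mean that the software failed, since half occlusion may already bring them to a plateau. The ankle group could even do worst at 5 Hz. Support for that is slight even with goggles, so I must check the headset's raw velocities.

I will also read the logs for order and retries. If short blackouts always came first, I will request counterbalanced sessions.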